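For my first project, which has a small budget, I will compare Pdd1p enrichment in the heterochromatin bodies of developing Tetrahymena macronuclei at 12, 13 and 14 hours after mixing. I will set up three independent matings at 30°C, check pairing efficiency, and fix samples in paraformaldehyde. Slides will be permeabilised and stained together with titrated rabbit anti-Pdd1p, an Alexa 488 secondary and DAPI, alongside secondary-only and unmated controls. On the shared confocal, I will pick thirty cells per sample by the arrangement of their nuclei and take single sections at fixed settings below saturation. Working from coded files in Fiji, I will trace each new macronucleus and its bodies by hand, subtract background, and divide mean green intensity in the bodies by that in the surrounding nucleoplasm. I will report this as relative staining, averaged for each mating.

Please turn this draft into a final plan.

Your draft is close to final, and the measurement suits the budget. Dividing body intensity by nucleoplasm in the same section cancels much of the variation from staining, depth and laser drift on a shared microscope. Hand tracing is subjective, but coded files keep that from favouring a time point. Antibody may penetrate dense bodies imperfectly, which would matter if you claimed protein concentration, but "relative staining" stays within what you measure. Single sections will miss some bodies, yet you are not counting them, so stacks would add expense for little gain.

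Mating asynchrony could blur samples only an hour apart. Your pairing check and selection by nuclear arrangement limit this, and sampling each mating at all three times lets you see whether they move in the same direction. A flat result would still be weak evidence against a small change.

The step I would look at hardest is the tracing, because it requires every chosen nucleus to have bodies. Pdd1p starts out fairly diffuse in the new macronuclei and gathers into distinct structures at about the period you are sampling. I expect many cells to be traceable, but am less sure at 12 hours, especially in a slow mating. A diffuse nucleus has no ratio to give. If such cells are silently replaced, the early sample will represent only its most advanced members, and a real increase could look smaller than it is.

Run the three matings, staining, controls and imaging as written, choosing the thirty cells in the DAPI channel. During coded tracing, record any cell without distinct bodies as such instead of replacing it or forcing an outline. Then plot each mating's mean ratio across the three times, with the fraction of cells that had bodies beside it, treating the matings as your three replicates.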